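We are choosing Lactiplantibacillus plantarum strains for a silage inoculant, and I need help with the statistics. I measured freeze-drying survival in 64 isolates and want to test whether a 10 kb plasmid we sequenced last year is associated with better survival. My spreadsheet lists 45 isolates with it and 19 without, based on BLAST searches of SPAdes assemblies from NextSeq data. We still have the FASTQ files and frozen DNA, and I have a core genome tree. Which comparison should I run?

Regress survival on carriage while allowing for relatedness, but first establish that your 19 belong in the "without" group. All you know is that their assemblies lack the plasmid. SPAdes can omit one completely even when there are enough reads to build it, and in a group that small, a few hidden carriers could blur a real difference. Inspecting the graphs would not settle this, because the plasmid can vanish from them in the same process. Nor do your 45 successful recoveries clear the others.

First, and most importantly, take the FASTQ files for all 19. Trim the reads and map each set against the plasmid and its own assembly at once, so that reads fitting both are seen to be ambiguous.

Second, compute breadth (covered plasmid bases ÷ plasmid length) and relative depth (median plasmid depth ÷ median chromosomal depth). I cannot offer tested limits, so set yours by processing confirmed carriers and negative controls the same way.

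Third, move an isolate into the carrier group if practically the whole plasmid is covered about as deeply as in your carriers. Do not move it for coverage restricted to mobile elements. Treat very shallow coverage as undecided, since it might come from contamination or from a minority of cells.

Fourth, rebuild the assemblies with plasmidSPAdes and repeat your BLAST search, starting with any isolates you moved. Changing the assembler or k-mer lengths is also worth trying. Do not let a failed rebuild overrule convincing mapping, because plasmidSPAdes misses plasmids that are about as abundant as the chromosome.

Fifth, use PCR on the frozen DNA that you sequenced to classify the undecided isolates.

Your comparison group should then consist of isolates with sufficient depth and no plasmid-specific coverage. Label it "not detected in the reads", as growth, extraction or library preparation could also have removed the plasmid. Now fit a phylogenetic regression with the checked labels, and report the survival difference with its confidence interval.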